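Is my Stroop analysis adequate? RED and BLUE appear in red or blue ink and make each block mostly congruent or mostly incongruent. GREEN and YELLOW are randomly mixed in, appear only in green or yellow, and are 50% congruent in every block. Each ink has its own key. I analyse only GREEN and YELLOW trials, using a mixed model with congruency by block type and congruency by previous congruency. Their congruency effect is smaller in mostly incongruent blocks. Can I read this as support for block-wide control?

Yes, that is a reasonable reading, and you can keep your model.

Trouble arises when the analysed words themselves change their congruent proportion between blocks. A word retrieves the response from its most recent occurrence, however many trials intervened, and responding is quicker if that response is needed again. With biased words, these matches favour congruent trials more in mostly congruent blocks. That can produce the whole interaction despite previous-trial adjustment, so response match has to be modelled.

Your analysed words, however, are 50% congruent everywhere and have their own two inks. Whether GREEN is currently congruent or incongruent, its last response has about a one-half chance of being right, in either block. The same goes for YELLOW. Any matching benefit therefore cancels out of your interaction. These words also offer no biased word-response contingency to learn.

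Results on retrieval are mixed across labs, so test its contribution yourself if you later analyse RED and BLUE. For GREEN and YELLOW, report the interaction and its confidence interval as evidence consistent with block-wide control.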